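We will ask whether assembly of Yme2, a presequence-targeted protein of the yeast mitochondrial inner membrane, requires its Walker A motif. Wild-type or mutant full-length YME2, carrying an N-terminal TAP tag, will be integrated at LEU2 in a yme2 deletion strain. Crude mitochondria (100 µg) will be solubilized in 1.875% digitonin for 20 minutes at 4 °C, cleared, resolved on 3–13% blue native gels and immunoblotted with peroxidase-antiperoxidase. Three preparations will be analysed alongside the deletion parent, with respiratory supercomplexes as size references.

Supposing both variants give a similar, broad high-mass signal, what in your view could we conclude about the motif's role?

You could conclude nothing reliable about the motif's role in assembly, because the tag is at the wrong end to report on mature Yme2.

An N-terminal presequence directs import and is then cleaved off. A TAP tag of roughly 20 kDa placed ahead of it is likely to impair targeting or import. If some protein is nevertheless imported and processed, cleavage separates the tag from Yme2. Peroxidase-antiperoxidase detects the tag's protein A portion, so any correctly matured complex would be invisible.

A broad high-mass signal would therefore most plausibly be unprocessed precursor that is aggregated, bound to chaperones or stalled at the import machinery. Crude mitochondria readily carry such material. Both variants would behave alike because they share the targeting defect, whatever the Walker A motif does. The deletion parent would show that the signal depends on the construct, and three preparations would show that it is reproducible, but neither would identify it as assembled Yme2.

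Rebuild both alleles with a C-terminal tag, or use untagged proteins and a Yme2 antibody. Confirm that the tagged wild type complements a yme2 phenotype, and that both variants are processed, similarly abundant and protected from protease in intact mitochondria. Similar complexes on blue native gels would then support the conclusion that an intact Walker A motif is dispensable for assembly.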